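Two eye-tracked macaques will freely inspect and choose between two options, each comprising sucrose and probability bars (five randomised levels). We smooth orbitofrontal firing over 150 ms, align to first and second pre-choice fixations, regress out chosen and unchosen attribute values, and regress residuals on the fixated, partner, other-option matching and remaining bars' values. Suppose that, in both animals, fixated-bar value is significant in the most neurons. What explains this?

The first thing I'd weigh is that gaze isn't random. Monkeys tend to look at better bars and at the option they will choose, so a neuron coding chosen value could appear to follow the eyes. However, your first regression removes linear coding of chosen and unchosen attributes, however strongly gaze correlates with choice. Only what that model misses, such as saturation or a sucrose-by-probability interaction, can leak through. With five levels and roughly monotonic tuning, I'd guess that is a tenth or two of the value-related variance, and only part of it will track the fixated bar. If value explains roughly 5–10% of firing variance, the leak is well under 1%. That could tip some marginal cells into significance, but is unlikely to set the ranking in both animals.

Timing is the other issue. Fixations last roughly 200–300 ms, orbitofrontal value signals take roughly 100–200 ms to emerge, and your smoothing spans 150 ms, so responses to successive bars will overlap. This mostly gives credit to the previously or subsequently viewed bar, which enters as one of your other regressors. It therefore tends to shrink the fixated bar's lead, although it does make the weaker coefficients harder to interpret.

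The likeliest explanation is that orbitofrontal value coding is weighted by gaze: the attribute being inspected influences firing more than the other three do, beyond what the eventual choice accounts for. This is natural during sequential sampling, especially on the first fixation, when the other bars have been seen only peripherally. It doesn't show that the fixated bar is the only one represented, or that looking causes the choice. I'd report it as preferential encoding of the currently attended attribute, and show first and second fixations separately to establish that the preference moves with the eyes.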